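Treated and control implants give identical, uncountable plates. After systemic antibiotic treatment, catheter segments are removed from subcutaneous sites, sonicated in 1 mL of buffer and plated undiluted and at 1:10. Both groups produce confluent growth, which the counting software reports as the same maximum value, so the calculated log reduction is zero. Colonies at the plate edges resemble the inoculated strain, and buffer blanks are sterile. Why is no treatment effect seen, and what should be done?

The plates are saturated, so the treatment effect has not yet been measured. The software gives every lawn its maximum value. If 100 µL is plated at 1:10, the countable limit is about 30,000 CFU per implant, so burdens of 100 million and one million would look identical.

1. Replate any refrigerated sonicate now, vortexing well and making tenfold dilutions to one in a million with fresh tips. Treat counts from stored samples as provisional, because viability can change.
2. Spread 100 µL and count plates with 30 to 300 colonies. Alternatively, spot 10 µL in triplicate and count 3 to 30, which fits a whole series on one plate.
3. Calculate CFU per implant as colonies multiplied by the dilution factor and the 1 mL recovery volume, divided by the volume plated in mL.
4. Record the existing results as above the quantification limit, and set the software to flag saturated plates.

If no sample remains, repeat with the full dilution series, keeping sonicates cold until the plates have been read. Contamination is unlikely given the sterile blanks and matching colonies, though isolated colonies will let you confirm identity.

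Only if countable plates still show no difference is it worth revisiting the dose, dosing interval or biofilm age at treatment.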